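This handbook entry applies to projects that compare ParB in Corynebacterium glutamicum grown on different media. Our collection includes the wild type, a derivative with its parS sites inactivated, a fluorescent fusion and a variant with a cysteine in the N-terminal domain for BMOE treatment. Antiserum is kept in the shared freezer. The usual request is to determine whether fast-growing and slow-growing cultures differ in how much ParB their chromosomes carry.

Use ChIP-qPCR on ParB with normal CTP hydrolysis, and do not convert gate cross-linking into a bound fraction. In Bacillus subtilis, ParB can be strongly concentrated at parS while giving almost no gate dimer, apparently because much of it is open. Whether our homolog does the same needs its own test, so use an assay that does not depend on the answer.

1. Grow the wild type and the parS-inactivated strain in each medium. The latter defines background, which may vary with growth conditions.
2. Leave the catalytic residues intact. In B. subtilis, blocking hydrolysis strengthens the dimer but lets closed clamps accumulate off DNA. It also changes the distribution you are trying to measure.
3. Fix with formaldehyde, shear, save an input sample and precipitate with the antiserum. Untagged protein is preferable because tags can lower enrichment.
4. Amplify the parS sites, their flanks and a distant locus. Divide precipitated DNA by dilution-corrected input DNA at each position, then compare with the baseline strain. Using the matching input accounts for extra origin copies in fast-growing cells.
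5. When totals are required, sequence the material, ideally with a spike-in added before precipitation. Integrate background-subtracted signal over windows that cover the full observed enrichment, because the same amount of protein can form a tall, narrow peak or a low, broad one.
6. Image the fusion strain and divide fluorescence in foci by whole-cell fluorescence after background correction. This gives a check that does not rely on antibody recovery.
7. Record the outcome as relative occupancy, since ChIP does not count molecules.

For a separate study of conformation, first cross-link strains with and without parS, including a C-terminal cysteine reporter to confirm that the chemistry works. Add intermediate conditions only if those extremes separate. Even then, describe the dimer as a measure of gate closure.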